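Dear student,

A transporter biochemist would assume that a large excess of a supposedly permeant chemical modifies every available site. For a site facing the cytoplasm, it may not. The cell membrane admits too little, and inhibition looks partial until enough detergent opens the way.

A colleague might equally trust an oily inhibitor to enter any membrane. Yet it can seem far weaker against a transporter in short, saturated lipids than in a native-like blend, possibly through poor penetration. Both researchers risk blaming the target for what surrounds it.

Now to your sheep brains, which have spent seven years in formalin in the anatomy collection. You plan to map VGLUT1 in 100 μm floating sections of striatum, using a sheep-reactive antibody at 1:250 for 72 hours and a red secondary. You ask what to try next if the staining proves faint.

Your target is surrounded too, by cross-linked tissue instead of lipid, and the antibody must get through it. In archived human brain, labeling can stop near the surfaces, probably because antibody diffuses slowly or runs short. I'd suspect that in sheep before giving up on the antibody or the collection. Look at signal against depth: a trough in the middle points to penetration, while steady fading points to optics.

Keep the routine permeabilization in 0.3% Triton X-100; beyond that, the remedy with support in human tissue is simply more rounds, without retrieval or clearing. Pretreat adjacent sections with ultraviolet light for 18–24 hours against autofluorescence. Compare one, two and three 72-hour rounds of fresh primary at 1:250, each series ending with two two-hour rounds of secondary. If I'm right, the trough should fill. Budget for three rounds, and change antibodies only if those fail.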